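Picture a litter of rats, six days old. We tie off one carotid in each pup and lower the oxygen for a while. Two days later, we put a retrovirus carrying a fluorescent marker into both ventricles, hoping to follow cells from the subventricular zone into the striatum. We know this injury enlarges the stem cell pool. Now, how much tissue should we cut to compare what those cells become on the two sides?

Ask who is available for infection that day. This virus needs dividing cells, chiefly progenitors, and many have just died. The hardy stem cells are increasing, but they remain a small minority. So anticipate sparser labeling on the damaged side.

That expectation rests on limited evidence, so run a pilot and divide damaged-side counts by opposite-side counts. Call that R, and cut 1/R times as much damaged tissue. Measure R again in your final striatal sections. If it is one half, a fate must double its percentage merely to break even in number.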